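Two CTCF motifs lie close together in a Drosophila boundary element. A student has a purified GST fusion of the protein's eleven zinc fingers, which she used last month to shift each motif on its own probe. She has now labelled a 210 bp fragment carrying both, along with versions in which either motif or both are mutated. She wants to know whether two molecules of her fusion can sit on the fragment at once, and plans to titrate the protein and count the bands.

A hasty count at one protein concentration could miss double occupancy, because scarce protein leaves most bound probes carrying only one molecule. Her planned titration avoids this, as follows from how the bands arise.

A probe with two sites can be empty, bound at either site, or bound at both. Each added protein slows it. If both sites can fill together, increasing protein should therefore move the label from free probe to a first complex and then to a slower one. Mutating one motif should remove the slower complex, and mutating both should remove both complexes.

This reasoning requires that the protein recognise each site. That would be doubtful with untested predictions, since the isolated fingers of fly CTCF can miss sites that the whole protein binds. Such a screen needs full-length GST-CTCF. Here, however, her fusion has already shifted each motif separately. It can also resolve single from double occupancy, so she should go ahead with it.

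1. Prepare a dilution series around the amount that shifted the separate sites, using picomoles = nanograms divided by mass in kDa.
2. Mix protein and probe in PBS at pH 7.4 with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC).
3. Treat the mutant probes identically, and include GST alone, an unrelated probe and one of the earlier probes as a positive control.
4. Incubate for 15 minutes at room temperature.
5. Run a 3.5% native polyacrylamide gel in TAE at 4°C and 12 V/cm for three hours.
6. Look for a slower complex that grows with added protein and requires both motifs.

With clean controls, that band indicates two fusion molecules on one fragment. Whether CTCF occupies these sites in cells needs a separate test.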